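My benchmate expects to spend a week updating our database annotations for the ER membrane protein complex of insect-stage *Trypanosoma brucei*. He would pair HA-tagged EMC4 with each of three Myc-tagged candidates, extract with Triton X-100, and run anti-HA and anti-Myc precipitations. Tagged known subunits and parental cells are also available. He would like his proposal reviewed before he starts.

Standard practice would annotate only pairs recovered in both directions, but that loses real subunits, which in this complex often precipitate just one way. The picture varies by lab, so he should check known subunits first.

I recommend starting with native gels to display whole complexes, ignoring bands shared with parental cells. An empty candidate lane calls for successively less detergent before any new tag or rejection. He should annotate each candidate that consistently co-migrates with EMC4 and specifically co-precipitates, whichever protein is the bait.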